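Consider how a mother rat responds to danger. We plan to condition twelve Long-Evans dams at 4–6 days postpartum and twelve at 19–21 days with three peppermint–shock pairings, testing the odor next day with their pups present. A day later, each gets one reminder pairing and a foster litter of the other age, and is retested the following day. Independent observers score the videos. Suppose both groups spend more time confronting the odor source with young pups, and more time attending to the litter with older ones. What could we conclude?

I start with what the swap separates. In the first test, pup age and the mother's postpartum stage go together, whereas in the second they are opposed. The retest comes three days after conditioning, so the litters are then about 7–9 and 22–24 days old. The younger ones still have closed eyes and cannot flee, while the older ones are mobile, so the contrast survives.

Could fostering itself disturb care enough to produce the result? Lactating rats generally accept unfamiliar pups within minutes to hours, and these have about 24 hours. Milk supply is mismatched, since an early dam makes very roughly half the peak amount, but three-week-old pups eat chow, and a late dam should still manage small pups for a day. More decisively, both groups receive strangers. A general disturbance should push them the same way, yet one shifts toward confrontation and the other toward the litter. Fostering would need to have opposite effects that each happened to match the behavior of mothers with their own pups of that age, which seems unlikely.

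I also wonder whether fear fades or builds between tests. One reminder pairing adds to the original three and should offset the modest extinction from a single session. Any remaining drift is shared by groups that meet the pup ages in opposite orders, so it would not readily explain the reversal either.

I would conclude that mothers adjust their defense to the age of the pups currently with them, confronting the threat with helpless young and attending to the litter with mobile ones. The strategy is not fixed by postpartum stage, can switch within about a day, and does not require their own offspring. The experiment leaves open which pup cues matter, including older pups' own approaches, and whether they act immediately or through a day of altered suckling and hormones.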